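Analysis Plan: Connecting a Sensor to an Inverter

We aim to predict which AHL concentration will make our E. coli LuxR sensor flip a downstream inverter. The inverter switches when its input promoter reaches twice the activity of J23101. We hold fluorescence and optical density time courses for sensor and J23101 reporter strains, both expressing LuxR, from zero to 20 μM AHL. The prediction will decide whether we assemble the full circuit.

A quick dose-by-dose ratio could predict switching at too little AHL, or approve a sensor that never reaches the threshold. Activated LuxR can repress J23101, making the sensor look up to roughly four or five times stronger at the top of this range. We will therefore proceed as follows.

1. We will subtract backgrounds from fluorescence F and optical density OD, then average S = (dF/dt)/OD across exponential growth.
2. We will fix the denominator as S of the zero-AHL J23101 culture and divide all sensor values by it to obtain Relative Promoter Units (RPU).
3. We will fit the response and find where it crosses 2 RPU. Assembly will proceed only if the plateau clearly exceeds that level.
4. We will exclude AHL-exposed references from the fit, using them only to estimate repression as 1 − S(exposed)/S(unexposed).
5. Because the effect is sparsely documented, we will borrow no correction factor. We will check that any decline requires LuxR and spares PlacIQ. A decline in both promoters would suggest a global effect.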